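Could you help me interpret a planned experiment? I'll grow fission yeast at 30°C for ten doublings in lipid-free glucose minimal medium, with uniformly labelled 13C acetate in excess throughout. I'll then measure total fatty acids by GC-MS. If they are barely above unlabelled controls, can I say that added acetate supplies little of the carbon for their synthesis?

A weak bulk signal does invite the question of whether one source is masking another. Plants with extra thiamin genes can show ordinary transcript totals, probably because native expression falls. Closer to your work, serum-grown procyclic trypanosomes put similar amounts of acetate into fatty acids and sterols, as 14C shows, yet their fatty acids stay at 13C background overnight. A large stock of old and scavenged lipid probably dilutes the label.

That requires fatty acids that weren't made during labelling, and you will have virtually none. Your medium offers nothing to scavenge, and ten doublings reduce the inoculum's contribution to about a thousandth. The pool you measure is therefore the newly synthesised pool.

Run the GC-MS as planned and subtract the control value. Low enrichment would support exactly the conclusion you propose.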